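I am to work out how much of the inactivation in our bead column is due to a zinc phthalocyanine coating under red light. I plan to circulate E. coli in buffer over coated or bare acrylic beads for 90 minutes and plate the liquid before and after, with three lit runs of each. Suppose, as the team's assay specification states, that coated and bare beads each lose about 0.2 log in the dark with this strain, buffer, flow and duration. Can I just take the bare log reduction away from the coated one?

First I check whether the two kinds of bead lose the same fraction of cells in the dark, since the subtraction rests on that. They do, and under the very conditions I will be using.

I would be in trouble if the control had a background that the coated beads lacked. That happens with roughened acrylic and the sensitizer ZnF16Pc. The bare polymer takes the E. coli count down by about half in a couple of hours without light, while the coated polymer hardly lowers it, so subtracting throws away about 0.3 log of real effect. With a mismatch like that, I would need the coated dark run as my baseline.

My beads share their 0.2 log, so it cancels. The lit bare run also includes anything the lamp does unaided, which I want removed as well.

For each run I will calculate log10(starting count/final count), then average the three replicates. I will subtract the lit bare mean from the lit coated mean and report the difference as the coating's light-driven effect.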